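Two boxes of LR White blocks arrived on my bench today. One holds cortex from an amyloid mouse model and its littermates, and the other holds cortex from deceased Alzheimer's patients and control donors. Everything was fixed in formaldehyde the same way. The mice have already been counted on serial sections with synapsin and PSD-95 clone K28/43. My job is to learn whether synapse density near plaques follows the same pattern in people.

These counts arise when an antibody recognizes one epitope at the section surface, so a missing punctum can mean either a missing synapse or failed binding. The donor tissue went through a postmortem period that the mice did not. In autopsy cortex, K28/43 can fail almost completely while its siblings still find PSD-95. The reason is unproven, but I could easily mistake the result for devastating disease.

I'll therefore try K28/77, backed by K28/74 and K28/37, at several dilutions on consecutive 70 nm sections from several donors. With only slim qualitative evidence behind those choices, this check is essential. Synapsin and an independent PSD-95 antibody will provide my reference. I'm looking for puncta beside terminals, usually two or more sections deep, and clear of nuclei, inhibitory synapses and lipofuscin.

The winner must detect many reference synapses per volume, with a high proportion of its puncta at those synapses. I'll recount the mice with it, then check any loss around plaques using a second clone.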